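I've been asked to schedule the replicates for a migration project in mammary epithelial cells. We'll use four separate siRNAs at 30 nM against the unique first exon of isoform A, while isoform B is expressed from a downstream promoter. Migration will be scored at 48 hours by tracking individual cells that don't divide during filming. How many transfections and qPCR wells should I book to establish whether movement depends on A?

The usual worry is that proliferation will masquerade as migration, but tracking non-dividing cells takes care of that.

What bothers me more is that we intend to credit one member of a related set because it is the only one we aim at. Disturbing one output of a gene often changes its other outputs, perhaps through compensation, though the cause isn't settled. A separate promoter is no guarantee of independence.

If I budget only for confirming the loss of A, I am silently entering B as 100% in every sample. Should B drop too, I'd overstate our selectivity and might blame A for slowing caused by B. Should it climb, I'd understate how far the balance had tipped. More replicates would only make me surer of the wrong reading.

The schedule must therefore allow for each siRNA reproducibly moving B in its own direction, generally less than it moves A. I'll book three independent transfections, each with seven conditions: the four siRNAs, a pool against both isoforms, a non-targeting control and a second, independent control for noise. That gives 21 RNA samples. Assaying A, B, a shared region and two reference genes in duplicate takes 210 wells, plus blanks.

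For each siRNA I'll set migration beside A, B and A/B, all relative to control, counting a shift in B as real if it recurs beyond control variation. I'll also reserve a later slot for knocking down B. The case for A will be strongest if slowing persists whichever way B goes and differs from the effect of depleting B itself.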